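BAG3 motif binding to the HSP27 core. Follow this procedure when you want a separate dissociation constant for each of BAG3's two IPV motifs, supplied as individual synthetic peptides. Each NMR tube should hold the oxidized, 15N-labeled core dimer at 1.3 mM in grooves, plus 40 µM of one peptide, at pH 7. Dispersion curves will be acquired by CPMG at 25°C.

1. Titrate each peptide to roughly 95% saturation and compare Kd values. Equal-R2 dispersion fits make such peptides appear to bind this domain about tenfold too weakly, even with correct shift differences.
2. Examine the endpoint groove peaks, since low intensity suggests the bound state relaxes faster.
3. Reassay concentrations, because overestimating the peptide also inflates Kd.
4. Given faint peaks and mismatched affinities, fix the bound population at approximately peptide/(grooves + titration Kd) and float bound R2, which accommodates both datasets. Record the titration Kd as your result.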